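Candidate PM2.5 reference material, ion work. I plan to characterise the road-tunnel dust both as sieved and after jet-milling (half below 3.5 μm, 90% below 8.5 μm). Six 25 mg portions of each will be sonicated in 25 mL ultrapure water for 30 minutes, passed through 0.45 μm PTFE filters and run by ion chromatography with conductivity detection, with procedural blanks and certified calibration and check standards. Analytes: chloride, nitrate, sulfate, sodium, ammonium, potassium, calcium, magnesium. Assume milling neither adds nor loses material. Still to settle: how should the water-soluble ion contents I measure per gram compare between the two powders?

The conductivity detector responds to ions that have dissolved within 30 minutes and passed the filter. It does not measure the total amount in the powder. Conserving material during milling therefore guarantees equal total composition, but equal readings follow only if both powders release the same fraction.

Tunnel dust contains readily soluble salts, such as road salt and nitrates, together with carbonates, cement debris and silicates from the road and walls. Exposed salts dissolve within minutes at either particle size. The minerals dissolve only partly, and milling increases their area, creates damaged, reactive surfaces and opens enclosed grains. Even if there were no soluble calcium salt at all, the extract would still give a calcium peak from carbonate and cement, indistinguishable from any other calcium. The contribution can be large: at 1 g of dust per litre, dissolving calcite equal to just 1% of the sample adds 4 mg/L of calcium, or 4 mg/g. Carbonate saturation may limit the difference for calcium, but it would not similarly cap potassium or sodium released from fresh silicate surfaces. Blanks and check standards cannot reveal this, because the ions really are in solution.

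Milling could also let more fine particles through the 0.45 μm filter, to dissolve in the acidic cation eluent. With a median of 3.5 μm, little of the mass should be that small, so this is probably secondary.

The milled powder should therefore give higher water-soluble contents per gram for the mineral-derived ions, most likely calcium, magnesium and potassium. Sodium and sulfate may rise less, depending on how much is locked in minerals, while chloride, nitrate and ammonium should change little. The size of the increases has to be measured. Values should be assigned on the final milled powder, with extraction time, temperature and solid-to-water ratio specified, and should not be transferred from the sieved dust. A longer extraction and a more dilute one would show which ions are limited by rate and which by solubility.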